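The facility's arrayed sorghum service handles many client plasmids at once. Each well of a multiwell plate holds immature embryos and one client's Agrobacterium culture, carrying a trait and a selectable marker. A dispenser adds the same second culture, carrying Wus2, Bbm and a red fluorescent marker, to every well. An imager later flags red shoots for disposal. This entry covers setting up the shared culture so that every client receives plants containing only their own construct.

1. Read the shared vector's map and confirm that a strong promoter, such as maize PLTP, drives Wus2 as well as Bbm. Clients' plants arise from cells that rely on WUS made next door. The weak Axig1:Wus2 cassette familiar from single-vector work can leave every well without a usable plant.
2. Pilot any new shared vector beside a PLTP:Wus2 stock, because evidence for the promoter's role is suggestive rather than conclusive.
3. Adjust cultures to OD550 0.7 and dispense nine parts client culture to one part shared culture. This favours cells receiving only the client's construct.
4. Include wells with each culture alone, to show what either does unaided.
5. Select for the client's marker during maturation, since unmodified neighbours can also be stimulated.
6. Test the remaining shoots by PCR for the trait and morphogenes. A lack of red signal does not prove that morphogenes are absent.
7. If delivery is good but trait-bearing shoots fail across the plate, review Wus2 expression before loading more embryos. Repeating the run will not fix an inadequate supply.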